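Skimming about RNA interference screens, I took "same reporter signal as the control" to mean "expression unchanged". That doesn't follow. A control RNA meant to silence nothing can itself dim the reporter, possibly through a chance match to a host gene. Hits that dim it equally then pass as harmless. Any activity in a reference vanishes from whatever is measured against it.

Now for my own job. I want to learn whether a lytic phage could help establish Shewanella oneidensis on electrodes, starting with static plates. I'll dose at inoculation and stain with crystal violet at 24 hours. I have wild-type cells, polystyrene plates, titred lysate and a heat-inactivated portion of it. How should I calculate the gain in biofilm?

The heated portion tempts me as a zero, but like that RNA, it is only presumed inactive. Staining is my reporter, and live phage is my hit. Heated stock can increase Shewanella biofilm, for unknown reasons, so I could divide away a real gain and abandon a useful treatment. Labs get mixed results, and unlike the screeners I have no sequence match to search for. I'll have to measure it.

I'll give 200 µL cultures 10 µL of live stock, identically diluted heated stock or plain medium. Within each experiment, I'll divide the blank-corrected means by the plain-medium mean. The live ratio is my gain. I'll report the heated ratio as a separate treatment and see whether it departs from one.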